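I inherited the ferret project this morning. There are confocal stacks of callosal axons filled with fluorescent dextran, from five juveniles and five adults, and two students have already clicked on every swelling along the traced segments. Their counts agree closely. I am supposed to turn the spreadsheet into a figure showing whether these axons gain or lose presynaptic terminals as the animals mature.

The agreement tells me that the students see the same shapes. Both would count a bulge holding only a mitochondrion, and both would pass over a synapse on an unswollen stretch. If either error changes with age, I could draw a developmental trend that isn't there.

So I need two numbers at each age: the share of clicked swellings that have synapses (p), and the share of all presynaptic sites that got clicked (s). Terminal density is then count × p / (length × s).

Could I look them up? Results vary between labs even in mice, and it is unsettled whether pathway or technique is responsible. I have to check ours. I'll ask for volume electron microscopy of the imaged tissue, align it using blood vessels, and score both swellings and shafts. My intervals must include uncertainty in both fractions and variation among ferrets.

If that is refused, my axis will read "varicosities per 100 µm". I'll add a sensitivity band assuming p from 0.5 to 1 and s from 0.7 to 1, separately for each age. That spans 0.5 to about 1.4 times the raw density, and the legend will call those bounds assumptions.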